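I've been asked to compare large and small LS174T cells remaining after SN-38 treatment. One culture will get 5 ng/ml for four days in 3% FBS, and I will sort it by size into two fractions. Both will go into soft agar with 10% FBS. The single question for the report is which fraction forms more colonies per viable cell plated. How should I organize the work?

The 3% FBS makes me pause. There are anecdotal grounds for thinking that untreated LS174T cells grow poorly in agar after about five days at that level, even though the agar itself has 10%. That matters when someone compares drug survivors with low-serum untreated cells and announces a new ability, since the drug may only have kept an old one going. For that claim I'd need untreated cells from both serum levels, and possibly a drug arm in 10% too.

But my fractions come out of the same flask. They share their serum history and drug exposure, and the report says nothing about parental cells. Each fraction is the proper comparison for the other, and an untreated culture from 10% FBS couldn't change which one wins. The ordinary design will do.

1. I'll harvest the treated culture once, so both fractions get the same handling.
2. I'll exclude dead cells and doublets, then collect large and small cells in the same sorting session. Clumps in the large gate could otherwise pass for colonies later.
3. I'll count viable cells after sorting and seed 5,000 per well of a 96-well plate, with replicate wells and a single batch of agar.
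4. I'll count colonies in both fractions on the same day, around two to three weeks later, using one size cutoff.
5. I'll divide colonies by viable cells seeded, and repeat with independently treated cultures, comparing the fractions within each sort.

I won't use growth on plastic as a shortcut. The large, mostly senescent survivors grow worse on plastic but better in agar than the small, dividing ones, so plastic would give me the wrong order for this question.

I'll go ahead with the two fractions alone and report which forms more colonies in agar under this treatment.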